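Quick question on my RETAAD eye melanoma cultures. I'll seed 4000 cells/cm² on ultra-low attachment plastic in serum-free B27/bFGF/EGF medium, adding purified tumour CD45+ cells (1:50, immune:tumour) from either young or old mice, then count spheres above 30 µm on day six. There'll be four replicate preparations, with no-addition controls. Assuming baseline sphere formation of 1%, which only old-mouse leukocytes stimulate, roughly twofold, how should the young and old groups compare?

I'll start with the numbers per square centimetre. With 4000 tumour cells and 1% sphere formation, I get about 40 spheres, so a doubling means 40 extra. The 1:50 addition supplies only 80 leukocytes.

Could those leukocytes make the extra spheres themselves? At roughly 10 µm across, they would need around 15 to 20 cells to build a 30 µm cluster. Even if every one joined in, I'd get about five clusters, or perhaps 15 with large macrophages. In practice, they are scattered among fifty times as many tumour cells, so the number should be far smaller. To supply 40 spheres by growth, half would have to found colonies, which is implausible for mostly mature leukocytes in medium without haematopoietic growth factors.

I also wonder whether anything saturates. Eighty spheres represent only 2% of the plated cells, and this sparse culture is unlikely to exhaust its medium in six days. Some aggregation may occur, but it should be similar across groups at the same seeding density.

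On your assumptions, I expect about 80 spheres/cm² with old-mouse leukocytes and about 40 with young-mouse leukocytes, the latter matching the no-addition controls. Counting noise for one square centimetre is roughly nine and six spheres respectively, so the twofold difference should be clear across four preparations, each compared with its own control.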